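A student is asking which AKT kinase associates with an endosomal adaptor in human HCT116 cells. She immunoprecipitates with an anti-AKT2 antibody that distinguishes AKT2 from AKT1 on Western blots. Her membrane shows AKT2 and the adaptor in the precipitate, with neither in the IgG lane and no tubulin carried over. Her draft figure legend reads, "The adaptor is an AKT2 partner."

Question 1. What alternative do her controls leave open?

Answer. The antibody may capture native AKT1 despite ignoring it after denaturation. An adaptor carried by AKT1 would give the same bands, with equally clean IgG and tubulin controls.

Question 2. What should she do next?

Answer. She should perform identical pulldowns from wild-type and AKT2-knockout cells, probing input, IgG and precipitate for the adaptor, AKT2 and AKT1. The kinases migrate together, so she needs duplicate membranes. Even an isoform undetectable in lysate deserves probing, because precipitation concentrates it. The knockout distinguishes capture by the antibody from arrival in a complex with AKT2.

Question 3. How should she interpret the knockout?

Answer. If AKT1 and the adaptor are present in the input but missing from the precipitate, adaptor recovery requires AKT2. If both exceed IgG, the antibody cross-reacts, although increased AKT1 in the knockout input could magnify this. AKT2 is then neither established nor excluded. She would need another antibody validated by knockout pulldown, or separately tagged isoforms expressed at similar levels.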